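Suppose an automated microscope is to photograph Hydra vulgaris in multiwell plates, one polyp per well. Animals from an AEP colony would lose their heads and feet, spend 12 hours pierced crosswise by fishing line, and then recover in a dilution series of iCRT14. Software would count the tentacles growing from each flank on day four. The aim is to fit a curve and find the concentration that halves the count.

The mean count at dose c is N(c) = N(0) × f(c), where N(0) is the vehicle count and f(c) is the fraction remaining. Finding f(c) = N(c)/N(0) therefore requires vehicle animals that grow ectopic tentacles.

After this surgery, Basel and 105 grow them, but AEP does not, although all three induce Wnt genes. For AEP, N(0) is zero and the ratio is undefined, however good the imaging.

Fill the plates with Basel or 105, divide each day-four mean by the vehicle mean, and read off the dose where the fitted fraction reaches 0.5.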